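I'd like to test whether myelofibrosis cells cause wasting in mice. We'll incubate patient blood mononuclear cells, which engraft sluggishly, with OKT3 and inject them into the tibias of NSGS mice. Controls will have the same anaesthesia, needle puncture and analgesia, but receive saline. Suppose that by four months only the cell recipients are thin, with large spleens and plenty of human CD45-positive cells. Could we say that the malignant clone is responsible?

Surgical stress is the obvious objection, but your sham controls cover it. What they don't cover is a mixed inoculum whose unwanted members are antibody-coated and then put directly into marrow. Coating probably works by inviting the host to clear cells from blood, so a tissue deposit may let some persist and overtake a slow graft. That account is plausible but untested.

Your inoculum includes T cells, which carry CD45 and can cause both wasting and splenic enlargement through graft-versus-host disease. You could credit the clone with an illness it didn't produce. So no, that result wouldn't be enough.

The precedent is poorly engrafting, unsorted AML, in which OKT3 can control T cells after intravenous injection yet fail after injection into bone or ossicles. Other labs' experience is mixed, and extending it to myelofibrosis is a suspicion you need to test. Add CD3 and CD33 to monthly blood stains and to the final spleen analysis, treating 1% human T cells as expansion. Look for the patient's mutation in sorted myeloid cells.

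If OKT3 is all you'll use, pilot intravenous delivery, with 1 µg per million cells for 15–30 minutes and no wash. AML reaches humanized ossicles well by that route, but confirm that your cells engraft. If you need the tibia, physically remove the T cells beforehand.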